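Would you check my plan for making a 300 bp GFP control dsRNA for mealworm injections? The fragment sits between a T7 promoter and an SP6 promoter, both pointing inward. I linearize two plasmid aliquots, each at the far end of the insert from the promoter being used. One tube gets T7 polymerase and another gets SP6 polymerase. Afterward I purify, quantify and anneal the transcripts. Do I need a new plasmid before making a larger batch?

Your plasmid is fine. Inward-facing promoters lower in vitro yield when both are active on the same DNA, probably because the polymerases run into each other. Each of your tubes contains one polymerase that recognizes only its own promoter, so all transcription runs in one direction. Duplicating the target behind outward-facing promoters would have no interference to remove. Confirm complete linearization, transcribe as planned, treat with DNase and purify. Mix equimolar amounts of the strands, heat them and cool slowly. Check the duplex on a native gel, then scale up.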